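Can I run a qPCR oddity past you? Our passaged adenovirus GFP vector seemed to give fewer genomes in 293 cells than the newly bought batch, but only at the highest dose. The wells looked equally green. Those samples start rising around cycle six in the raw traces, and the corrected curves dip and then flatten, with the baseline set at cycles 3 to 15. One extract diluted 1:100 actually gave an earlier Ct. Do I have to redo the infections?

Probably not. This looks like a baseline artifact caused by too much template. Your samples start rising at cycle 6, so a baseline of cycles 3 to 15 includes real amplification. The software subtracts that rise as background, producing the dip, the flattening and a falsely late Ct. A 1:100 dilution should come up about 6.6 cycles later, but it also moves most of the rise out of the baseline window, so the reported Ct can be earlier.

Start by reanalyzing the existing run. End the baseline about two cycles before the first rise, roughly cycles 2 to 4, or try automatic baselining and inspect each well. Use one threshold in the exponential phase for both batches. If the curves regain their shape and the undiluted extract now comes up before its dilution, you have your explanation.

That leaves very little baseline, so rerun the stored extracts for numbers you can report:

- Dilute both batches 1:1,000 and 1:10,000, aiming for Cts of about 15 to 30, within your standard curve.
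- Check that tenfold steps are about 3.3 cycles apart and give matching copy numbers after correcting for dilution.
- Normalize to a host gene such as RNase P, using a smaller dilution if needed.
- Include no-template controls, and open these concentrated extracts away from your setup area.

If the dilutions are still too close together with a correct baseline, the next suspect is inhibition from excess DNA or extraction carryover. Dilute further or clean up the extracts.

I would only repeat the infections if the gap survives those checks. In that case, titer both stocks side by side, match the infectious dose and harvest before cells detach, since the vector replicates in 293 cells and losing floaters at the top dose loses genomes. Equally green wells are reassuring, but GFP saturates at high doses, so your agreement at the lower doses is better evidence that the batches match.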